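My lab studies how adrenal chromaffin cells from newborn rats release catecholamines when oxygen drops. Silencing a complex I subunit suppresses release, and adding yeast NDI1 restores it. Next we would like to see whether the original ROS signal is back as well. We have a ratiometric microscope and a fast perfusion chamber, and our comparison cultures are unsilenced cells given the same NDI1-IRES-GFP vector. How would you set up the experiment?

Most people would put a sensor in the intermembrane space, see oxidation during hypoxia, and declare the original signal restored. That reading cannot tell you where the oxidant came from. NDI1 works on the matrix face of the inner membrane, and it is thought to leak electrons when low oxygen leaves the ubiquinone pool reduced. The resulting peroxide may cross to your sensor and pass for the native signal.

Make matrix roGFP your main probe. In mouse glomus cells, hypoxia ordinarily lowers matrix ROS, yet raises it when NDI1 is expressed, while the intermembrane space oxidizes either way.

Next, fix your comparison. NDI1 can impose that reversal on cells with working complex I, so your rescued and comparison cultures could match because both are altered. Add silenced and unsilenced cultures without NDI1, and treat the latter as normal. Drop the IRES-GFP too, as its light will mix with the probe's.

For each cell, collect one unbroken recording covering baseline, acute hypoxia and return to oxygen. Correct both excitation channels for background and form R = F400/F484. Then calculate ΔR = R(hypoxia) − R(baseline), using frames taken while oxygen is still low. A value above zero means oxidation. Check that the ratio recovers, and finish with 0.1 mM hydrogen peroxide to confirm a working sensor.

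Start with a small pilot to learn the sign, size and scatter in all four groups. The glomus pattern rests on little evidence, and chromaffin cells need not follow it.

On sister coverslips, follow NADH autofluorescence and apply 1 µM rotenone. In normal cells, NADH should climb and hypoxia should add nothing further. If NDI1 has taken over, the drug should barely matter and hypoxia should still raise NADH, possibly faster than usual.

Should the matrix oxidize reversibly only in NDI1 cultures, you have restored secretion with a different distribution of ROS. Whether ROS triggers that secretion remains open, since NADH could also carry the message.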